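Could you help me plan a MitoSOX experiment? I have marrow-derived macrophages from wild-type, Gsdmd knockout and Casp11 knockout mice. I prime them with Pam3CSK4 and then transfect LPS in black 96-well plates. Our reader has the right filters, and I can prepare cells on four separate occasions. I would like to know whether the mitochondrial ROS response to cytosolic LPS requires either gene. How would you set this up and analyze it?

Run every condition with and without 5 mM glycine, and confirm that glycine equalizes lactate dehydrogenase (LDH) release. Your wild-type cells will lyse far more than either knockout, and lost cells stop contributing fluorescence. Losing about half would erase a twofold ROS difference. Glycine holds off rupture without closing GSDMD pores, so the activity you care about continues.

1. Give each genotype mock-transfected and LPS-transfected wells in both glycine conditions. Include blanks and wells for complete detergent lysis.
2. Start glycine one hour before transfection. Put it in the transfection medium, dye solution, washes and reading buffer too.
3. Collect supernatant at six hours, before staining. Percent LDH release is 100 × (sample − unstimulated)/(fully lysed − unstimulated), with mock wells as the unstimulated reference. With glycine, wild type should sit near the knockouts. If it does not, transfect less LPS or stop sooner. Pilot this first, because the limited evidence comes from bacterial infection and may not carry over to transfection. Do not substitute SYTOX, which passes through the pores.
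4. Stain with 2 µM MitoSOX at 37°C for 30 minutes. Rinse gently and measure at 510/580 nm in imaging buffer.
5. Subtract blanks, then divide each value by the mock value for that genotype and glycine condition. Use your four preparations as replicates in a two-way ANOVA and examine the interaction between genotype and glycine.
6. Verify that cell counts are similar and that glycine alone does not shift fluorescence. Check that 20 µM MitoTEMPO, given an hour before transfection, reduces the response. Look for nuclear staining under the microscope, since protected cells may be leaky and have depolarized mitochondria.

If wild type pulls ahead of a knockout under glycine, that supports a role for the gene. A tie despite matched LDH argues against a large role at that time. Glycine will not tell you whether GSDMD damages mitochondria directly or acts through plasma membrane pores, and it will not rescue detached or apoptotic cells.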